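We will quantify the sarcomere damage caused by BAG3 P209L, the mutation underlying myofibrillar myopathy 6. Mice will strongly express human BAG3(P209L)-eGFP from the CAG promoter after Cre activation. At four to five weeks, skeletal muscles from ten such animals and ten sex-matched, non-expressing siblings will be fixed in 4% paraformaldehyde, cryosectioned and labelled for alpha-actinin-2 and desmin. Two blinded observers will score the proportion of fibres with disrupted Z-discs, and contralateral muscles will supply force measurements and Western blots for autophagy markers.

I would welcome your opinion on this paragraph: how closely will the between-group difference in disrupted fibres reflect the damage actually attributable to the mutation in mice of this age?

Let's put the two groups side by side. One has the P209L substitution, but also extra BAG3, a human sequence and eGFP, while the siblings have none of these. Those extras don't cancel when we subtract, so we need to ask how many fibres they would disrupt on their own.

Excess BAG3 could shift the balance among chaperones, and a tag could encourage aggregation. To change our reading, though, tagged wild-type protein would have to visibly break Z-discs in a substantial share of fibres within about a month. BAG3 is already abundant in muscle, is well conserved between human and mouse, and normally helps maintain Z-discs. Muscle also generally tolerates eGFP well. P209L, by contrast, makes BAG3 prone to aggregate and trap its chaperone partners, which gives us a direct route to the lesion being scored. We should expect the extras to contribute little by comparison, although they could matter more for the autophagy blots, since BAG3 itself regulates that pathway.

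We should also ask whether the scoring background really cancels. Fixation and sectioning artefacts should be similar in both groups, but green aggregates could reveal the genotype or be mistaken for disrupted structure. If we score striations in spectrally separate alpha-actinin and desmin channels, with GFP hidden, that error should be small.

Finally, CAG also drives expression in the heart, so sick animals may grow poorly. That could reduce fibre size and absolute force, but it is much less likely to produce focal Z-disc disintegration.

We can therefore expect the between-group difference to reflect mutation-driven damage closely, with at most a modest overestimate from overexpression and the tag. An expression-matched wild-type BAG3-eGFP line would formally establish that attribution and would probably resemble the siblings. The percentage will describe strongly expressed P209L at four to five weeks, so we should report it for that dose and age.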